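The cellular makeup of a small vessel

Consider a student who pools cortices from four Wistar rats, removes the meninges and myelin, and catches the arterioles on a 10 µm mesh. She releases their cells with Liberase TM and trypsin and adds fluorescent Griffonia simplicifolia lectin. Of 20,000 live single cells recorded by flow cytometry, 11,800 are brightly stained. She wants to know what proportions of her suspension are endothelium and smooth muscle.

The stained 59% should be recorded as presumptive vascular smooth muscle. A lectin recognizes sugars, and the cells it labels can differ between preparations. This one marks endothelium in mouse brain, yet in rat arterioles dissociated with these enzymes it can label smooth muscle and miss CD31-positive endothelium. Borrowing the mouse interpretation would count the wrong cells and roughly double the endothelial estimate, or worse.

This pattern rests on little evidence and is not seen consistently across laboratories, so verify it. Combine lectin-FITC with anti-CD31-PE, and add anti-CD11b on a third fluorophore to exclude microglia and perivascular macrophages. Lectin and CD31 should mark separate populations. Extensive overlap means that lectin alone cannot identify the muscle cells. Otherwise, calculate:

Smooth muscle (%) = 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ all live single cells.

Count endothelium by CD31, using the same denominator. Finally, confirm by quantitative RT-PCR that sorted lectin-positive cells are enriched for Acta2 and Myh11 and depleted of other lineage markers, relative to whole cortex and the antibody-positive fraction.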